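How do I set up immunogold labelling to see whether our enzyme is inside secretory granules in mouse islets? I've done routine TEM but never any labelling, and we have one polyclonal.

I'd use post-embedding labelling on LR White, since sectioning exposes the granule interior. First check the antibody by immunofluorescence on similarly fixed islets.

Fix isolated islets in 4% paraformaldehyde with 0.1% glutaraldehyde for an hour or two. Skip osmium, dehydrate in ethanol, embed and cure at 50°C in sealed gelatin capsules. Collect sections on nickel grids.

Float grids on 50 mM glycine, then 1% BSA, then primary overnight at 4°C (try 1:20, 1:100 and 1:500). Wash, give an hour in 10 nm gold secondary, wash, fix in 1% glutaraldehyde, rinse in water and lightly stain with uranyl acetate. Never let them dry between drops.

Include no-primary and non-immune IgG controls, anti-insulin as a positive, and ideally knockout islets. Compare gold density over granules with mitochondria and nuclei. If labelling fails, try Tokuyasu cryosections, which usually preserve antigens better.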